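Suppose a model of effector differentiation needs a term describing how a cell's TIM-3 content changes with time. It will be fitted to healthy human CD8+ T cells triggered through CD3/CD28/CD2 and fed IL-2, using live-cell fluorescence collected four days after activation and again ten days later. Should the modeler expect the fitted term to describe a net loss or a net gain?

The usual fit treats fluorescence as proportional to content, which wrongly assumes that a constant fraction of TIM-3 is exposed. It will return a loss, although 18S-normalized mRNA and actin-normalized protein both rise in such cultures.

Let T be total protein per cell, f the exposed fraction and k the detection factor. The surface signal is S = kfT. With detection held constant:

S(late)/S(early) = [f(late)/f(early)] × [T(late)/T(early)].

Late effectors keep a larger share inside, so the first bracket is below one. S can therefore fall even when T grows, and flow cannot fix the sign of the term.

A normalized blot gives something proportional to T/A, where A is actin per cell. That ratio could also rise if late cells contained less actin. Loading equal cell numbers removes this ambiguity, since the TIM-3 band itself then follows T.

So split each harvest between surface staining and an equal-cell immunoblot, and record S, T and T/A separately. Fit the content term to T, and keep S as its own surface variable.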